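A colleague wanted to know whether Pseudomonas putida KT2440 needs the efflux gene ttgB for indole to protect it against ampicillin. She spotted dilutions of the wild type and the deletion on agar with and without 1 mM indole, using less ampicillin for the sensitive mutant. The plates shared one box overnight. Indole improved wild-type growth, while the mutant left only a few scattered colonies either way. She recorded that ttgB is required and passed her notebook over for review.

The entry should read, "Protection was not detected at 1 mM indole." Lowering the ampicillin was sensible, but a mutation can also shift the indole concentration that protects. Efflux mutants can need less than the wild type, and other sensitive mutants can need more. Indole may both induce defences and stress cells near 1 mM, though that explanation is unproven. The evidence for shifts is qualitative and mostly from P. aeruginosa, so she should measure her own strains as follows.

1. Confirm that each strain's ampicillin dose sharply reduces growth without indole, to a similar degree.

2. Cross that dose and an antibiotic-free control with 0, 0.1, 0.25, 0.5 and 1 mM indole. This is the most important change. If the mutant stays unprotected, include 0.05 mM and, if tolerated, 2 mM, and try ampicillin doses on either side.

3. Give each indole concentration its own container, since vapour in a shared box can protect the controls. Read everything at a set time, such as 24 hours, because cells can consume small doses within hours.

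4. Convert the dilution spots to viable counts, N(a,i), for ampicillin dose a and indole dose i. Calculate P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)]. A value of 1 means tenfold protection. Enter empty spots as detection limits and flag doses where indole alone harms growth. Broth MICs are no substitute, as they can stay unchanged despite protection on agar.

5. Regrow scattered survivors without either compound and retest them. They may be stably resistant cells, which can be mistaken for protection.

6. Compare the full curves. Reproducible protection at any dose means ttgB is not strictly required. A peak that moves suggests an effect on the effective dose, while a lower peak suggests a contribution.

Her original conclusion is supported only if the curve is flat across tolerated doses and restoring ttgB brings protection back. Even then, she should state the range tested.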